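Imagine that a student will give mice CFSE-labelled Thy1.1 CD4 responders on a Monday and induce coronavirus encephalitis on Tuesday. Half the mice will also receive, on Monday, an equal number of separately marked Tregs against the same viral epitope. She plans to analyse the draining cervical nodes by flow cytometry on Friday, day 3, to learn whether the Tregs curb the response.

Question 1. What will Friday's nodes show, and how could that mislead her?

Treg recipients will have more responders and greater CFSE dilution. She could take this for enhancement, although the same Tregs are lowering responder numbers outside the node. The likely reason is that divided cells are kept from leaving.

Question 2. Would moving the node harvest to the weekend solve the problem?

No. With Tregs, node counts will be lower than controls on Saturday but higher on Sunday, even though division there is inhibited on both days. A single node count mostly reflects her choice of day. Spleen and brain counts are lower throughout.

Question 3. What should she do instead?

She should harvest both groups on Friday, Saturday and Sunday, obtaining absolute Thy1.1 responder counts from nodes, spleen and brain, and CFSE profiles from nodes and spleen. Few responders will reach the brain before Sunday. Reading everything together, she should conclude suppression from lower spleen and brain totals accompanied by reduced node division on the last two days.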